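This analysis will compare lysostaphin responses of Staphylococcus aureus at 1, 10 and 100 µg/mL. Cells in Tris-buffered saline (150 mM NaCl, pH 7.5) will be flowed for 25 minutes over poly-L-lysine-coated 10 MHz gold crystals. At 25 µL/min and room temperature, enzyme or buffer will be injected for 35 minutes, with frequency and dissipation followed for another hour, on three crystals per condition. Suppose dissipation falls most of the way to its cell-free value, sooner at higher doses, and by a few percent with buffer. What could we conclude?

Dissipation reflects soft material coupled to the crystal, so both lysis and loss of intact cells could lower it. Flowing saline weakens electrostatic attachment and could wash cells away, but it would have to remove most of the layer. The buffer crystals experience the same salt, flow, Tris and poly-L-lysine and lose only a few percent, which also bounds spontaneous autolysis.

Lysostaphin is itself cationic and might compete with poly-L-lysine for the cell surface. However, 1–100 µg/mL is only about 0.04–4 µM, making wholesale displacement of cells held by many contacts unlikely, especially at the lowest dose. These concentrations readily cleave staphylococcal pentaglycine bridges, and pH 7.5 with 150 mM NaCl supports activity without osmotically protecting the resulting protoplasts. Enzyme adsorption would add a small load, rather than remove most of the signal.

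The result supports lysostaphin digesting and lysing the attached cells, faster at higher doses, with negligible wash-off by buffer. Release of partly digested cells may contribute to the fall, and the residual signal probably represents wall debris and any remaining cells. Time to half-maximal decline is a reasonable comparison among doses, although the amplitude is not a percentage kill.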